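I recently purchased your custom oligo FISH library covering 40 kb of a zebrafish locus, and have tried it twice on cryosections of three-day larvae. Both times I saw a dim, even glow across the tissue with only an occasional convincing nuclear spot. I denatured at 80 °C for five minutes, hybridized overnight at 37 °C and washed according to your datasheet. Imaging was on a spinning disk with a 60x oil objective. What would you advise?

I'd first increase permeabilization and add a heat pretreatment. Occasional convincing spots suggest that the library can hybridize but reaches too few targets, while the glow may be larval autofluorescence. A 40 kb target should be detectable with your microscope.

Use 10 to 14 µm sections, well dried onto charged slides, from larvae fixed in 4% PFA for about two hours at room temperature. Treat with 0.5% Triton for 20 minutes, 10 mM citrate at pH 6 and 85 to 90 °C for 10 minutes, and 0.1 M HCl for five minutes. Follow with RNase A at 100 µg/ml for an hour at 37 °C. For larvae fixed overnight, also try 0.01% pepsin in 10 mM HCl at 37 °C for 3, 6 and 10 minutes.

Incomplete denaturation is the next possibility. Equilibrate sections in 50% formamide/2x SSC for 20 minutes at 60 °C before adding probe, check that the slide itself reaches 80 °C, and compare with 85 °C. Extending hybridization to two nights, well sealed, can also help.

Include a section without probe to identify the glow. If it looks the same, it is autofluorescence, which is usually lower in the far red and can be reduced with fresh 0.1% sodium borohydride before hybridization. If it is dark, the glow comes from retained probe, so halve the concentration and add another stringent wash. A proven repeat probe on a neighbouring section is useful too, as its failure would point to tissue preparation or denaturation.

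Collect stacks at 0.3 µm steps and inspect individual planes, since these spots will be tiny and some cut nuclei will lack the locus.

If the repeat works but the library doesn't, test the library on dissociated larval cells fixed in methanol/acetic acid. Good spots there would favour more digestion or signal amplification for your sections. If that also fails, send us the lot number and control images so that we can check the labelling and design.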